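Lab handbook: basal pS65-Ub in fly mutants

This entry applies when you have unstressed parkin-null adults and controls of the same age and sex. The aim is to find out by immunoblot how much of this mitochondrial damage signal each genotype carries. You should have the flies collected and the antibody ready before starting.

The signal arises as damaged mitochondria linger in muscle, swollen and tagged with pS65-Ub. Standard mitochondrial preps miss much of it, probably because these organelles fractionate abnormally.

1. Bead-beat intact flies in ice-cold RIPA with protease and phosphatase inhibitors, so that damaged mitochondria are extracted too.
2. Wait 10 minutes on ice before clearing at 21,000 × g, because membranes must dissolve before anything is discarded.
3. Blot 30 µg of the soluble protein and normalise to a total-protein stain. Avoid relying on ATP5A, because the tagged mitochondria are depleted of it.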